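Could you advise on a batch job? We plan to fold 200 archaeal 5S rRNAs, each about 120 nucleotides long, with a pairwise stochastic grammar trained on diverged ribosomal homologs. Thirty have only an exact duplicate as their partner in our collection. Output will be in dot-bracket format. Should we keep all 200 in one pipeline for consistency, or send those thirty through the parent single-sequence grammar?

Those thirty belong to a different class from the examples that set the model's parameters. A rule tends to impose its original class's behaviour on whatever it meets. Polymer chemists see this when they assign a crystal form to plasticized poly(lactic acid) using the pure plastic's temperature rule: they pick the wrong form and overstate crystallinity.

Your rule was learned from relatives whose differences were informative, and it probably takes an unchanged position as a hint of pairing. Duplicates offer that hint in every loop, so those thirty would look more heavily paired for a purely computational reason.

Identical inputs don't simply reproduce single-sequence folding. They can add pairs with no net gain in correct ones. On the limited evidence of one grammar, expect equal sensitivity and roughly seven points lower positive predictive value for 5S rRNA. Send the thirty through the single-sequence grammar and label them accordingly. For the remainder, choose partners of about 55–80% identity wherever possible.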